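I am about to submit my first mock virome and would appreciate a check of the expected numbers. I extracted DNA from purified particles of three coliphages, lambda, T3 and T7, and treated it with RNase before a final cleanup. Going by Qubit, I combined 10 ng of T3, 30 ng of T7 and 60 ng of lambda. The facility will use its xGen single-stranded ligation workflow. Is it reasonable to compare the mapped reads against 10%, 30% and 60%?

Yes, use those shares. Qubit masses become misleading when a genome has glucosylated, hydroxymethylated cytosines, as T4 does. The assay seems to read that DNA about threefold low, so ligation libraries return roughly two to three and a half times its intended share, although multiple displacement amplification largely loses it.

Lambda, T3 and T7 all lack that modification, so your masses need no adjustment. Submit the pool, divide each phage's mapped reads by the total mapped, and compare with 10%, 30% and 60%. Investigate large departures through the usual pipetting, mapping and library checks.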